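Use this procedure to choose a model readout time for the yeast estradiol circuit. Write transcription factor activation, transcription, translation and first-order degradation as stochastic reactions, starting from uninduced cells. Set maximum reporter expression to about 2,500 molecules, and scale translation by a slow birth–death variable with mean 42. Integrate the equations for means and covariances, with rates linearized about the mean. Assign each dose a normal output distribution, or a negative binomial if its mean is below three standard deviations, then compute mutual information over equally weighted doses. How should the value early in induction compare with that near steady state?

Dose information passes through active transcription factor, mRNA and protein, picking up noise at each step. Early on, few transcripts have been made, so many doses give overlapping outputs near zero. As protein accumulates, that counting noise shrinks relative to the separation between means. The slow translation variable leaves a floor of roughly 15%, from one over the square root of 42, which limits the eventual gain.

Linearizing and keeping two moments could misrepresent the distributions, particularly the early spike at zero. However, first-order steps are handled exactly, the translation variable fluctuates only modestly, and your negative binomial accommodates low-count skew. The remaining error should be too small to reverse a comparison between heavily overlapping and well-separated outputs.

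High doses could also converge as activation saturates, losing distinctions they had earlier. That could produce an intermediate peak if activation is slow and many doses saturate, but it is unlikely to favour the earliest, nearly empty cells.

You should expect mutual information to start at zero, remain lower early in induction, and rise towards a plateau near steady state, bounded by log2 of the number of doses. Choose the earliest time at which the calculated curve reaches about 95% of its maximum.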